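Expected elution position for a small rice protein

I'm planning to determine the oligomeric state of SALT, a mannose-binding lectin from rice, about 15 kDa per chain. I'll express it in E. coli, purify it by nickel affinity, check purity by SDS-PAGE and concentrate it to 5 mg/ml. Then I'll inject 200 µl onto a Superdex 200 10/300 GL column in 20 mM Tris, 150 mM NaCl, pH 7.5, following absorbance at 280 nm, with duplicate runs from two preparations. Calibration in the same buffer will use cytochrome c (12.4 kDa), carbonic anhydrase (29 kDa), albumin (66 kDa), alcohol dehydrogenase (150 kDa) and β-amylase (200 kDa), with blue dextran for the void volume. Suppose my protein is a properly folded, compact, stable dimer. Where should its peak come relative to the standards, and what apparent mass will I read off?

On size alone, we would put a compact 30 kDa dimer beside carbonic anhydrase, at roughly 16 ml. Now let's imagine that we get the wrong mass despite a clean gel, a good calibration and matching duplicates. What could all of those miss? None tests whether our protein sticks to the column, because the standards are not lectins.

Superdex is dextran bonded to cross-linked agarose, and dextran is an α-linked glucose polymer. SALT is a jacalin-related mannose-binding lectin, and such sites generally also accept α-glucosides, more weakly. We have two sites per dimer, abundant matrix sugar and no competitor in the buffer, while 150 mM salt does little against this kind of binding.

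How much would matter? On this column, a delay of only roughly 1 to 1.5 ml halves the apparent mass. Even weak, rapidly reversible binding can do that, and it could leave us with a tidy, reproducible peak that looks like a monomer.

So we should expect the peak later than carbonic anhydrase, plausibly near or beyond cytochrome c, with an apparent mass below 30 kDa and possibly 15 kDa or less. It may tail or be poorly recovered, and we can't predict the exact delay. Let's run both protein and standards with about 0.2 M methyl α-D-mannoside or mannose in the buffer. A shift forward to about 30 kDa would reveal the binding and support the dimer. In-line multi-angle light scattering would give us the mass independently of elution position.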